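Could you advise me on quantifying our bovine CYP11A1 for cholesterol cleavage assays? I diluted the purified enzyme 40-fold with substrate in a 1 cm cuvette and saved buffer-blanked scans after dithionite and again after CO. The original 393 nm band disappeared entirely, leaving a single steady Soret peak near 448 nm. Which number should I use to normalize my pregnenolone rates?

Use the standard CO difference value. Subtract your dithionite scan from your CO scan, then calculate (ΔA450 − ΔA490) × 40 / 0.091 to get the stock concentration in µM. This assay reads low when dithionite leaves some enzyme ferric and unable to bind CO, as happens with the related CYP11B1 despite saturating substrate. Your absolute spectra rule that out, because the ferric band vanished and the CO peak held. You therefore have no need for Cymal-5 or a separate estimate at 393 nm, and can normalize your rates directly.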